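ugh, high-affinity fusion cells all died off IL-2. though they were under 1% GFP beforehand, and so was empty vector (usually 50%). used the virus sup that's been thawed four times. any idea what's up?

Your virus is the likeliest culprit. With empty vector also down from 50% to under 1%, the transduction failed, and untransduced cells would be expected to die without IL-2. The fusion hasn't really been tested yet.

1. Repeated thawing probably cost you much of the titer. Use a fresh harvest or an untouched aliquot, and store future batches in single-use volumes at -80°C.
2. The batch may have been weak to begin with, since a fiftyfold drop is steep even for four thaws. If it never worked, check the plasmids and remake it in healthy, low-passage 293Ts, looking for over 80% GFP in the producers.
3. The cells may not have been receptive. Use lines in log phase or primary T cells 24 to 48 hours after activation, and check that the polybrene or RetroNectin wasn't missed.

To separate these, put old and fresh empty vector sup on both 293Ts and your cells, then read GFP at 72 hours. If only fresh works, it was the old sup. If only the 293Ts turn green with fresh virus, look at your cells or protocol. If everything is weak, fix production or concentrate the virus.

Next time, confirm GFP before withdrawing IL-2, and keep half the culture on it as a backup. A working fusion should enrich the GFP-positive cells over the following week.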